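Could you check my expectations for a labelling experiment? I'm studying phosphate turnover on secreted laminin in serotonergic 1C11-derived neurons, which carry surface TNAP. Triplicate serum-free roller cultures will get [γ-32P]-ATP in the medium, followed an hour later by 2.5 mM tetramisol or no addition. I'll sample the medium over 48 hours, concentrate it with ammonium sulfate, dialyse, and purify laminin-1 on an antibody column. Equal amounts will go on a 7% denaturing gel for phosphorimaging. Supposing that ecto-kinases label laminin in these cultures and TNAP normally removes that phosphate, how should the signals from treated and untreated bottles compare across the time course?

Let's start with what ATP labelling relies on. With a purified kinase, the donor stays available, whereas living neurons hydrolyse it through TNAP and other ectoenzymes. We should therefore treat this as a pulse. Both sets of bottles share the first hour, so ATP loss limits their starting signal equally. To erase the comparison, TNAP would have to strip nearly all the labelled laminin and the ATP would have to run out within that hour. That seems unlikely for a large protein dispersed in medium, which must reach the cell surface to be dephosphorylated. Released radioactive phosphate is heavily diluted by the roughly millimolar phosphate in ordinary medium.

We might also worry that two days of tetramisol affects other enzymes or secretion. At 2.5 mM, we have about 1.25 mM of the active isomer, well above the tens of micromolar needed to inhibit TNAP. Side effects would have to rival near-complete inhibition of the phosphatase we are supposing does the job. Kinase effects matter less once the pulse has passed, and equal laminin loading corrects for recovery, although a large change in secretion would alter dilution by unlabelled protein.

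We should see similar signals when tetramisol is added, followed by a progressively higher treated-to-untreated ratio as untreated laminin loses its phosphate, possibly approaching background by 24 to 48 hours. Treated bands should persist, though they need not rise and may fade as new laminin accumulates. With reduced samples, we should look near 200 kDa and near 400 kDa at the top of the gel.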